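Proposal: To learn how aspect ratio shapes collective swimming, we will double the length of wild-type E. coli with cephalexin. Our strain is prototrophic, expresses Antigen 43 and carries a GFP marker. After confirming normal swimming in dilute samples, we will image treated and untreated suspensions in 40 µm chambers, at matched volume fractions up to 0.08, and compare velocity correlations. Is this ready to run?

Review: The obvious objection, that longer cells take up more room, is met by matching volume fraction. My concern is that the treatment is checked on isolated individuals and then used in a crowd. An intervention aimed at one property can also change what happens on contact, and a test with few contacts won't reveal it.

Here the intended change is length, and the unintended one is adhesion. Cephalexin elongation can strongly increase clumping through Antigen 43, for unknown reasons, even when single cells swim normally. Cells travelling in clumps could raise your correlations, and you would credit their shape, although the direction and size of the bias aren't established. Indeed, limited evidence from a nonaggregating strain suggests that longer cells give weaker or equal collective motion.

Please add a stage before the main experiment. Examine both preparations under the microscope at 0.08, after your longest observation time. If Antigen 43 is clumping them, delete its gene, flu, and use the mutant for both lengths. Confirm that the untreated mutant resembles its parent in collective motion and chemotaxis, and that the elongated mutant swims normally and stays dispersed. Then run the density series.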